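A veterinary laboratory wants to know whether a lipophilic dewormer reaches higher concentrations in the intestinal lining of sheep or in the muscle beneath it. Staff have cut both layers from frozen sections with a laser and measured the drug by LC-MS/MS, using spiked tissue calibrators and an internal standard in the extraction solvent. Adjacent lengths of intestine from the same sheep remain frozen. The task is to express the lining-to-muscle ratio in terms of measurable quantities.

Most people would divide one reading by the other. However, each reading is M = f × C, where C is tissue concentration and f reflects handling losses and incomplete release, both invisible to spiked standards. Therefore:

C(lining) / C(muscle) = [M(lining) / M(muscle)] × f(muscle) / f(lining).

Unequal factors can thus invert the ranking, and finding them requires an independent estimate of C. Homogenize hand-separated layers from the same sheep to obtain H, an approximate reference. Estimate each layer's f as the geometric mean of M / H, substitute above, and propagate both uncertainties.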